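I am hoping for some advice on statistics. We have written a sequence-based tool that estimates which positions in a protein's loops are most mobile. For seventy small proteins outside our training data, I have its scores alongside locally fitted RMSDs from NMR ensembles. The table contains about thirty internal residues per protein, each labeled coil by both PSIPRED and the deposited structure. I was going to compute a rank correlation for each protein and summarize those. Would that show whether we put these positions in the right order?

Yes, go ahead with that analysis. Such correlations mislead when the scored positions span helices, strands and loops, because merely distinguishing the classes earns credit. A tool then has to outperform a simple ordering of predicted secondary structure. Your table holds only residues that are coil by both prediction and observation, so that ordering would tie them all, and finding loops gains your tool nothing.

Use Spearman's coefficient for each protein, with mean ranks for any ties. Keep the proteins separate, since their overall spread depends partly on how each structure was calculated. Give the median and interquartile range, and test the seventy coefficients against zero with a Wilcoxon signed-rank test. With thirty residues apiece, individual values will be noisy, so rest your conclusion on the whole distribution. If a protein is strongly negative, look for a disulfide or bound cofactor holding a loop in place.

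Describe a positive outcome as an ability to order ensemble variability among coil residues. Loops often have few restraints, so their spread need not equal their true range of motion.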